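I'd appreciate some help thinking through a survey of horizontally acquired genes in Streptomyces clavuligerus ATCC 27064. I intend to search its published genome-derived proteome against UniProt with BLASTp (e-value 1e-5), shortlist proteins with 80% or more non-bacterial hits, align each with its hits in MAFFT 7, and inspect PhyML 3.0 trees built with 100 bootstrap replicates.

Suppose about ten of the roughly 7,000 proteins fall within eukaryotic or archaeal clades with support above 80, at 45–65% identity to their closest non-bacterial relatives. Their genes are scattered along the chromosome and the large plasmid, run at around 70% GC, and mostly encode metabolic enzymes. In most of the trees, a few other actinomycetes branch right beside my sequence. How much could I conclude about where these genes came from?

My first thought is whether these genes really belong to the organism, because foreign DNA in an assembly would also give well-supported non-bacterial placements. But a contaminant would have to match Streptomyces at around 70% GC, be assembled into many separate places in the chromosome and plasmid, and turn up in other actinomycetes as well. I would also expect a common contaminant to match something at far above 45–65% identity. Together, those facts make contamination very unlikely. The host-like GC does not argue against transfer, since acquired genes drift towards their host's composition over time.

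Next I ask what differs among the sequences being compared, apart from ancestry. UniProt samples lineages unevenly, and that does not cancel in a percentage of hits. The 80% filter will therefore miss transfers into families with many bacterial members and admit some families that are simply expanded in eukaryotes. Here it only makes the shortlist, though, and the trees supply the evidence, so it mainly limits the meaning of the count.

Evolutionary rates and amino acid composition also differ, and bootstrapping would reproduce any resulting bias. That could misplace an individual long branch, but at these identities alignments should be sound, and I doubt it would put ten proteins inside non-bacterial clades. For sequences truly nested within those clades under sensible rooting, vertical inheritance would require many independent losses across bacteria, making transfer the simpler explanation.

I would conclude that these ten or so genes are good candidates for horizontal acquisition from eukaryotic or archaeal lineages. Where other actinomycetes branch alongside, acquisition probably predates S. clavuligerus, either in a shared ancestor or in one actinomycete followed by spread among them. I would name donors only as the broad groups the trees support, since the closest sequenced relative need not be the source. I would also treat ten as a conservative set of transfers between domains, because this screen does not address acquisition from other bacteria.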